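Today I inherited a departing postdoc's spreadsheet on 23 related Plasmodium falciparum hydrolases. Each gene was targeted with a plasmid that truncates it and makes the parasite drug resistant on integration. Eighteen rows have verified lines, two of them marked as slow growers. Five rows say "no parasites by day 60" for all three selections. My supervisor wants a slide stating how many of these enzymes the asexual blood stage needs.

Putting "five essential" on the slide would turn five missing cell lines into five biological findings. Nobody has yet watched a parasite lose any of these genes. Three selections sound convincing, but a troublesome plasmid or locus would have spoiled all three alike.

I should first ask how many blanks to expect regardless. A working figure is a sixth of dispensable targets, or about four out of 23, so five is unremarkable. There is little evidence behind that figure, and I will check how often our lab has failed on genes known to be dispensable.

Calling that rate f and the essential share of the family p, and taking essential genes to fail every time, a blank row is essential with probability p / [p + (1 − p)f]. These enzymes may well substitute for one another. At p = 0.1 and f = 1/6, I get 40%, which would not even justify "likely".

So my first edit is to change the five rows to "Undetermined (no integrants recovered)". Then I will search for properly verified knockouts. Transposon predictions go in a side column, and I will be wary of knockdown defects, which do not always hold up after gene excision.

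For whatever is left, I will propose DiCre removal of the catalytic region. We will need PCR proof of excision, evidence of protein loss where we can detect it, and about four cycles of growth alongside mock-treated cultures. Only a halt in proliferation earns "Essential". I would like that confirmed in another clone, or by knocksideways if the protein lies outside the secretory pathway.

Continued proliferation earns "Dispensable in vitro", with the evidence stated. The two slow growers qualify, and I will show their rates separately.

The slide will read: "18 dispensable in vitro, 5 undetermined, none yet shown to be essential." A footnote will limit this to single-gene loss in our asexual cultures.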